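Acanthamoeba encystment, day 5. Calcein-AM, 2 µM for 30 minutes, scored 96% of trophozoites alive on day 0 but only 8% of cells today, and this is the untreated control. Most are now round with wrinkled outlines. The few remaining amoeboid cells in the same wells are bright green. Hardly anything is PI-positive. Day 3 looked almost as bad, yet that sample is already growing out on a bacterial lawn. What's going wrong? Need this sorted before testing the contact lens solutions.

Your control is almost certainly alive, and the assay is missing the cysts. Round, wrinkled cells are what successful encystment looks like, but the cyst wall restricts calcein-AM entry and dormant cells have less esterase activity. The bright trophozoites show that the dye works, and the day 3 outgrowth supports viability, although a few survivors could also populate a lawn.

To confirm it, plate counted dilutions of today's cells. Recovery well above 8% settles the question. More calcein is unlikely to give a dependable assay, and PI alone won't either, since a dead cyst's wall may still exclude it.

For the lens solutions, I'd use outgrowth as the readout:

- Let encystment run for at least seven days, aiming for over 90% mature cysts by morphology and calcofluor white. Immature cysts are easier to kill. If needed, 0.5% SDS for about ten minutes removes trophozoites and immature forms, but wash thoroughly and treat every batch alike.
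- Expose about 10,000 to 100,000 cysts per mL for the manufacturer's soak time, keeping the inoculum to 1% of the volume. Include saline and a kill control, such as unneutralised 3% hydrogen peroxide for six hours.
- Neutralise by diluting tenfold in Dey-Engley broth, or use catalase for peroxide. Check that untreated cysts grow in the neutralised product, since carryover can masquerade as killing.
- Make tenfold dilutions and put at least four replicates of each onto non-nutrient agar with E. coli. Disperse clumps well, because each counts as one survivor.
- Incubate at 28 to 30 °C and keep negatives for 14 days, as injured cysts emerge late. Calculate survivors by most probable number and report log reduction against saline, using three independent cyst batches.

Calcein and PI remain useful for quick trophozoite screens. Confirm those hits by outgrowth too, because some lens solutions induce encystment, which would look like killing by calcein.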